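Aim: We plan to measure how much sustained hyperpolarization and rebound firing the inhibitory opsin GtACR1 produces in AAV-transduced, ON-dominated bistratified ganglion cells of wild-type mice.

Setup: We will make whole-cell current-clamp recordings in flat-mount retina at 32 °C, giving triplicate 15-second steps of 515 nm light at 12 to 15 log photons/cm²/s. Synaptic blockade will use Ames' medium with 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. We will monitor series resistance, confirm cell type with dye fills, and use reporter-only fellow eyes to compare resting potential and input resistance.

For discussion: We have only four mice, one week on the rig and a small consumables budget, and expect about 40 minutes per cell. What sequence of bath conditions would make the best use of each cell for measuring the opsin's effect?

Could anything besides GtACR1 hyperpolarize these cells in light and make them fire afterward? Our steps will drive rods and cones, and bistratified cells may receive OFF input that L-AP4 unmasks. OFF bipolar cells rely heavily on kainate receptors, where DNQX must compete with glutamate released continuously in darkness. Any surviving excitation would be withdrawn by light and return at offset, mimicking both of our measurements. The completeness of this block varies between labs, so we need to test ours.

We will equilibrate in the three blockers before patching, allow five minutes after break-in, and spend about fifteen on the intensity series. Then we will add the GluK1 kainate antagonist ACET at 1 μM for ten minutes and repeat two intensities in triplicate, skipping washout. A response that shrinks would suggest OFF leakage, and we will take the opsin's effect from the ACET condition.

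Reporter-only cells will get the same sequence. They will show whether ACET removes any native hyperpolarization, and whether a slow melanopsin depolarization remains to be accounted for.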